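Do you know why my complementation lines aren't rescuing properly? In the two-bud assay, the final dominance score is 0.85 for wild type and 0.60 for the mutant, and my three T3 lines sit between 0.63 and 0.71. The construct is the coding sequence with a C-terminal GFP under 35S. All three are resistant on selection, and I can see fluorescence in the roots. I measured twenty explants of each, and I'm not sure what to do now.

My best bet is that the GFP impairs the protein or 35S gives the wrong expression, since glowing roots don't prove there is functional protein at the node.

1. Compare the lines with the mutant using confidence intervals. With twenty explants, 0.71 could be partial rescue or noise, so repeat with about forty and count branches on intact plants. Measure both buds daily to check that they grow together, since a low final score can hide strong dominance if the leader stops and the other catches up.
2. Check nodal fluorescence and run an anti-GFP western on stems. Little signal suggests silencing, so screen more lines. Free GFP suggests cleavage, while intact fusion points to tag interference or misexpression.
3. Sequence the construct and genotype the lines.

I'd start an untagged genomic construct with its native promoter now, as it fixes both main suspects. If that fails too, test a second allele in case a background mutation causes the phenotype.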